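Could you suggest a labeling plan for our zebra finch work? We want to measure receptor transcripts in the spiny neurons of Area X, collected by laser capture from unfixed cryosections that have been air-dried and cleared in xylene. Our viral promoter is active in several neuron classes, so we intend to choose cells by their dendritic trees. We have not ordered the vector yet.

Most people would start with plain GFP, but it disappears as thawed sections dry, apparently through damaged membranes. Express ChR2-YFP sparsely instead. Because its fluorophore is joined directly to a multipass membrane protein, cell bodies and dendrites stay visible through drying, alcohols and xylene. Finch tissue is untested, so process one unfixed brain completely and check that you can distinguish your classes.

If a later project requires just cell bodies, test soluble EGFP or tdTomato before replacing it: embed fresh, keep the sections frozen, and dehydrate quickly.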